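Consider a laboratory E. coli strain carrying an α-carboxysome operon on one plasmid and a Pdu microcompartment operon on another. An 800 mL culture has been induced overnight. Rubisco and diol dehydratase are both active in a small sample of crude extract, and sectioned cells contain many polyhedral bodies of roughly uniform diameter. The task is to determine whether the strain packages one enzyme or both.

Separate the culture into two 400 mL portions before lysis. Each standard purification can miss the other compartment entirely, despite similar sizes and mixed shells. The cause is unknown, so run both without blending them.

Purify carboxysomes from the first portion.
1. Wash cells in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃).
2. Suspend in TEMB containing 10% CelLytic B and protease inhibitors. Give twelve 30-second sonication bursts, resting 30 seconds between them.
3. Remove debris at 12,000 × g for 10 minutes. Pellet particles at 47,000 × g, initially trying 30 minutes.
4. Resuspend in TEMB and centrifuge through 10–50% sucrose at 105,000 × g for 30 minutes. Immunoblot the fractions, expecting particles near 40%.

Purify Pdu compartments from the second portion.
1. Wash twice with 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
2. Suspend in 25 mL of this buffer mixed 2:3 with B-PER II, containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Shake gently at room temperature for 50 minutes.
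3. Clarify at 12,000 × g for 10 minutes, then collect particles at 20,000 × g for 20 minutes.
4. Wash with the buffer-detergent mixture and resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Clear by three one-minute spins at 12,000 × g.

Now assay both enzymes in both preparations. Blot each for both shell families and confirm integrity by electron microscopy. Search the lysate and discarded fractions before declaring any enzyme unpackaged.

Selectivity is known from only one host, so verify it in E. coli by processing single-operon strains both ways. Co-expression may lower both activities, with dehydratase perhaps halving per milligram. Finally, image both cargoes in intact cells in two colours, since selective purification cannot rule out particles holding both.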